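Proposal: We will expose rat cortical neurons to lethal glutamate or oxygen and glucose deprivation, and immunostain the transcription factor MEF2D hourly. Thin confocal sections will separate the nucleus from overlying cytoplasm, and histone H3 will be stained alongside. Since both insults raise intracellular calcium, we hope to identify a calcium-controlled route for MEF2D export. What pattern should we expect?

Review: Out-of-focus light is the customary objection, and optical sectioning deals with it. However, the only mobile nuclear protein being observed during these lethal insults is the one claimed to be regulated. Dying cells may lose nuclear proteins indiscriminately while firmly anchored ones remain, giving a false appearance of selection.

If MEF2D shifts, expect H3 to stay nuclear whether or not the shift is specific, because H3 is held in chromatin. Calcium could then be credited with a dedicated export route that doesn't exist. I can't predict whether either insult causes such broad release in neurons.

Selectivity has to be shown for each stimulus. RARγ, for instance, leaves its paralog RARα in the nucleus under TNF plus Smac mimetic, yet both emerge under TNF, cycloheximide and z-VAD. Please replace H3 with a nuclear protein of similar size to MEF2D. A paralog is normally best, but MEF2 family members share calcium regulation, so use an unrelated soluble one. Image the pair under both insults, with identical labeling and timing, before the neurons rupture, and interpret each insult separately.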